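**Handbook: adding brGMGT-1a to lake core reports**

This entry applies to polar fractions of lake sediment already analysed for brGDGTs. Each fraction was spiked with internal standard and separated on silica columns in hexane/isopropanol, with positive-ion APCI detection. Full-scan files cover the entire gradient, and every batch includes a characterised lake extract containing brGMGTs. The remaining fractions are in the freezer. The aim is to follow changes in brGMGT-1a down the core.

Elution order needs special care on reversed-phase C18 gradients. There, brGMGT-1a can appear within a minute after brGDGT-1a, although analogy with bridged isoprenoid lipids suggests an earlier position. These fractions were separated on silica in hexane/isopropanol, which is normal phase, so that concern does not apply. Use the customary late window.

1. Find brGDGT-1a at m/z 1022.0 in the batch reference. It is usually prominent and provides a convenient marker for retention drift.
2. Display m/z 1020.0 and look about 20 minutes after that marker. Bridged compounds are retained much longer in this separation. Take the exact window from the reference, since timing depends on the gradient.
3. Exclude brGDGT-1b, which appears much closer to brGDGT-1a on the same trace. It shares the target's formula, so including it would inflate the result.
4. Apply the reference window to each sample, adjusting for any shift in the marker. Compare peak patterns, because several isomers may be present. If an assignment is doubtful, reinject for MS/MS and check that loss of a whole alkyl chain is suppressed, as expected for a bridged lipid.
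5. Integrate the assigned isomers with consistent baselines, recording each area and their sum. This keeps changes in isomer composition visible alongside changes in the total.
6. Divide by the internal standard area, multiply by the amount of standard added, and divide by dry sediment mass. This allows for differences in injection and sample size.
7. Plot the values against depth and label them semi-quantitative. Without response factors they show trends between samples, but they do not give true proportions between compounds.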